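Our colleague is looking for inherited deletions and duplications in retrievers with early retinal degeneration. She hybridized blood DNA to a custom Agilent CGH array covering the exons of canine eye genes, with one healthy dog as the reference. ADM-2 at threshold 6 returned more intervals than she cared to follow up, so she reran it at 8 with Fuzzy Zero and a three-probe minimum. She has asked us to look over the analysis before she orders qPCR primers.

Go back to threshold 6, and shorten the list by how far individual probes move. An ADM-2 score is roughly |mean log2 ratio| × √(probe count) / noise. At equal noise, a drift of 0.32 over forty probes therefore outscores a true heterozygous deletion at −1 over three. Many real variants cover only two to five probes, so threshold 8 can discard about half the true calls while keeping broad artifacts. Fuzzy Zero and the three-probe minimum also cost real variants.

1. Check the derivative log ratio spread. Aim for 0.2 or less, and repeat any array at 0.3 or more.
2. Run ADM-2 at 6, with centralization and GC correction on and Fuzzy Zero off.
3. Retain intervals of two or more probes with an absolute mean log2 ratio above 0.3.
4. Require at least a third of the probes to reach +0.5 in a gain or −0.8 in a loss, and at least two in a three-probe call. This is the key filter, because real single-copy changes lie near +0.58 and −1, where shallow artifacts rarely go.
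5. Have two people read every profile, including targets without calls. Rate candidates as likely, possible or unlikely against their neighbouring probes and the array's noise.
6. Hybridize a few dogs twice to estimate misses, since one run may overlook a fifth to a half of calls.
7. Confirm anything she will report by qPCR. Even persuasive calls can fail, particularly near centromeres.

These cutoffs rest on limited human data. Before adopting them for dogs, she should count how many confirmed and refuted calls each setting keeps, including small known variants, since large ones pass everything. If real variants show compressed ratios, she should loosen step 4. The amplitude filters must not be carried over to tumours or mosaic animals, whose real shifts are shallow.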